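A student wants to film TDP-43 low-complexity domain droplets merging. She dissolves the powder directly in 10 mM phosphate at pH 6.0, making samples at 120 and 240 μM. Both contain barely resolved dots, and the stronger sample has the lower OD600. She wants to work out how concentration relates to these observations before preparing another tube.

Turbidity depends on both droplet number and size. Mass balance fixes only the equilibrium volume fraction, φ = (C − Csat)/(Cdense − Csat), from the total, saturation and dense-phase concentrations. Droplets of radius r have number density proportional to φ/r³. When much smaller than the wavelength, each scatters as r⁶, so turbidity scales as φr³.

If extra protein stalls growth at smaller radii, turbidity can therefore fall far above saturation, and dilution can raise it. Evidence for stalling is limited, so she should compare 20, 40 and 80 μM at matched pH and age, choosing where contacts merge.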